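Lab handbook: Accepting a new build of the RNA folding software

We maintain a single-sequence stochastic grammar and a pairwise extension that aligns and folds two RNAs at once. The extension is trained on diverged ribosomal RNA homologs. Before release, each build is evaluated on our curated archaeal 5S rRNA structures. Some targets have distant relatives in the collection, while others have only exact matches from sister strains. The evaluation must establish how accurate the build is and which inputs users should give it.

Do not assume that an exact match reproduces single-sequence accuracy. The extension can learn to associate conservation with stems, and identical inputs make even loops look conserved. The expected result is surplus pairs with no net gain in correct ones.

1. Fit both grammars to one set of training structures. Otherwise, differences in training data could explain any gap.

2. Run every target by itself, against its duplicate, and against a diverged relative. Grade only the target, so that all three runs share a reference.

3. Record sensitivity (correct/reference pairs) and positive predictive value, or PPV (correct/predicted pairs), in separate columns. This step matters most, because sensitivity conceals surplus pairs. For duplicates, anticipate level sensitivity and a PPV roughly 7–10 points below the single-sequence value.

4. Divide sensitivity by PPV to obtain the number of pairs predicted per reference pair. A rise for duplicates at level sensitivity indicates overcalling. A large loss of sensitivity calls for a code review, since this bias would not account for it.

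5. Evaluate P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)] using the emission tables. Anything above one suggests that identity rewards pairing. Treat this as a clue, because transitions also shape the fold.

6. Tabulate accuracy in bins of partner identity, since each build may have its own useful range. Recommend 55–80% by default, where both metrics can improve by about twenty points. Expect little sensitivity benefit above 90% or below 25%.

7. Direct users who have only exact matches to the single-sequence grammar. Keep duplicate runs as a control, because they expose the bias.

Repeat these steps for every build. Support for the effect is limited to short RNAs and most-probable-parse decoding in one model, its cause is inferred, and a penalty for nearly identical partners is plausible but unconfirmed.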